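Dear student,

Fluorometry is meant to tell us whether stored algae still photosynthesise. After long darkness, their resting fluorescence ratio can look healthy although electron transport is undetectable. The ratio reflects the potential of whatever machinery still fluoresces, and never asks it to sustain work under light.

Protein designers meet something similar. A helical scaffold carrying a grafted binding motif can be folded and heat-stable yet bind poorly, possibly because its helices are misaligned. A distant crosslink can greatly improve binding. In both cases, the reassuring measurement asks less than the real task does. Now consider your plan.

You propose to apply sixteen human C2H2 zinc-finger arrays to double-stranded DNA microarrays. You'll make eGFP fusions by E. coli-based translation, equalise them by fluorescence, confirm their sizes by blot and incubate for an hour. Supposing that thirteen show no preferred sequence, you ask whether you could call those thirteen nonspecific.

Your fluorescence resembles the algal ratio, and your band the well-folded scaffold. Neither tests DNA recognition, so you would overestimate your supply of working protein and probably mislabel real binders.

Unlike the designers, you have no repair to make, but you can choose another source. In bead-based SELEX, about half of these proteins give motifs from wheat germ extract, one in six from human lysate, and one in ten from bacterial translation. The reason is unknown, and I only suspect that the ranking holds on microarrays.

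So make the same fusions, plus two known binders, in wheat germ, and test both sources in one batch. Count reproducible motifs, however bright the samples are. Any gained in wheat germ would expose false negatives, and remaining blanks should be reported as unresolved.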